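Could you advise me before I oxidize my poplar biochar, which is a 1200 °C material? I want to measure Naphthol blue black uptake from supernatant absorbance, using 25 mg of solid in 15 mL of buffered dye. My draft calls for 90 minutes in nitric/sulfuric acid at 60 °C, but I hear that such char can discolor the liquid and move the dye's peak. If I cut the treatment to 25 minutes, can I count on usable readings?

Yes. High-temperature poplar biochar gives usable readings after nitric/sulfuric treatment kept within 60 °C and 30 minutes.

Your original 90 minutes can yield a char that browns the solution even after water and methanol washes, most likely through damage to its surface. It can also push this dye's band about 35 nm toward longer wavelengths. Perhaps shed material binds the dye, or perhaps ions or a pH change alter its form. A Gaussian band 90 nm wide at half height, moved that far without shrinking, reads about a third lower at its old maximum, and you would count that loss as adsorption. Brown background errs in the opposite direction, and it is the only one of the two errors that a blank removes.

Here is how to proceed.

1. In a fume hood, with acid protection, cautiously combine 3 mL of 98% sulfuric acid and 1 mL of 68% nitric acid in an ice bath.
2. Add 1.0 g of biochar and react for 25 minutes at no more than 60 °C. Watch the temperature closely, since half an hour at 90 °C can bring the interference back. Wash and dry the product.
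3. Run your assay beside a tube containing 25 mg of char in 15 mL of plain buffer. Centrifuge both, record full spectra, and subtract the dye-free spectrum.
4. Hold back any sample with a brown tint or displaced peak. Confirm the pH of its dye-free liquid, add known dye to one portion, and use the remainder as the blank. Release the result only if that dye reads correctly and all measurable corrected bands, in both this portion and the test supernatant, have the position and shape of dye in buffer.
5. Calculate percent adsorption as 100 × (ci − cf)/ci, where ci is the starting concentration and cf is the blank-corrected final one.

Go ahead with the 25-minute treatment.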